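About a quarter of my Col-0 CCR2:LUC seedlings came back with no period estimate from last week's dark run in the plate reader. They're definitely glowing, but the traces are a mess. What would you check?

I'd check the sucrose first, then how long the seedlings sat in the plate before the run. Col-0 CCR2:LUC normally cycles for days in darkness, but it needs sugar to do so, and a starved seedling can still glow. If your medium had little or none, use MS with 2 to 3% sucrose.

If the sugar was there, look at their history. Each extra light and dark cycle in the wells can leave rhythms more damped in darkness, for reasons that are unclear, and a wait of about three days could explain losses like yours. Entrain the seedlings for about seven days in 12:12 on ordinary plates with breathable tape, move them gently into wells late in the light period, add luciferin then (about 15 µL of 5 mM), and start at that same dusk. Prick the film over each well.

The quickest way to narrow it down is to plot the failed raw traces and mark them on a plate map. Early damping scattered across the plate suggests sugar, time in the wells or seedling condition. Failures at the edges, with shrunken agar, mean drying and call for a better seal. Jagged traces only a little above the empty wells need larger seedlings or longer reads, around 3 to 5 seconds. Jumps shared by many wells point to the reader, its temperature or someone opening it.

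If you can see a rhythm by eye, the fit may be the problem. Drop the first 24 hours and any flat tail, keep at least three cycles, remove the baseline trend, and allow periods of 18 to 34 hours. That could rescue some of last week's wells. Report the rest as failed fits rather than forcing a period. If you average relative amplitude error, count each failure as 1 so that the weakest rhythms aren't hidden.

If nothing stands out, run freshly picked seedlings on fresh 3% sucrose beside some of the same age prepared your usual way. Should both lose a quarter, try another seed batch of the line, since uneven seed quality or reporter silencing could be responsible.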